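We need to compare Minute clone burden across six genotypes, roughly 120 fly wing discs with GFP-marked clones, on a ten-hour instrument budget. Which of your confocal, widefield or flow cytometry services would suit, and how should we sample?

I'd use the confocal, taking quick, coarse stacks at 20x. It separates clones in the disc proper from the overlying peripodial layer and basal debris, and shows where they lie. Ten hours is enough if you reserve one for setup and one for overruns, leaving four minutes per disc, including finding it.

- Sample 20 discs per genotype, one per larva, spread over at least three independent crosses or collections. Match stage, crowding and heat shock, with controls in every batch. Sex larvae before dissection and use one sex throughout, because Minute clones tend to cover less of the pouch in males, so pooling adds variance and can mimic a genotype effect.

- Fix, stain with DAPI and mount beforehand, using spacers and a consistent orientation. Arranging discs in rows saves a lot of searching.

- Start with a 20x dry objective, 512 by 512 pixels, bidirectional scanning, no averaging and 3 µm steps through the epithelium. That should take about a minute or less per stack. Use saved stage positions if available.

- Keep settings constant, avoid saturating GFP, and include every genotype in each session. Choose discs by their integrity in DAPI, so that clone size doesn't influence selection.

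- Measure GFP-positive area as a fraction of pouch area, blind and offline, using the same outlining and thresholding rules throughout. Include discs with no clones, and account for cross in the analysis.

Widefield is the better choice if clones are large and bright and you only need to detect big differences. It is much faster, but out-of-focus light blurs boundaries and inflates small clones. It is also your fallback if confocal runs slowly: image everything on widefield and check about five discs per genotype by confocal.

Flow cytometry suits questions about overall GFP-positive fraction, cell size or cell cycle. I wouldn't use it here, because it loses position, usually requires pooling discs, and may selectively lose fragile Minute cells during dissociation.

Use the first half hour to time five discs, including your dimmest genotype. If you're over budget, widen the z steps before cutting disc numbers.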